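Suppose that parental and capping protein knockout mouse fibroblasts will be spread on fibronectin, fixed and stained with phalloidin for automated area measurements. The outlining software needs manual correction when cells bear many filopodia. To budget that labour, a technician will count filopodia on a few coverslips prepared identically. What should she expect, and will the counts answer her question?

Protrusions are being counted on just one strongly adhesive surface. Tight anchorage can conceal a tendency to protrude, probably by raising membrane tension. Indeed, these knockouts make numerous filopodia on bare glass or poly-L-lysine, so anyone asking whether the deletion induces filopodia must compare substrates.

Concealment misleads, however, only when a conclusion is carried beyond the surface tested. The technician needs to know what the software will encounter on fibronectin, and any suppression in her sample will operate equally in the main experiment.

She should expect knockouts rich in stress fibers, with no excess of filopodia over parental cells, and hence no extra correction on that account. She should count on fibronectin alone, as intended, and budget from those numbers.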